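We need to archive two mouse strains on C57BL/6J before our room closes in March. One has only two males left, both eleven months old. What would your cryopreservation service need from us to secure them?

Sperm freezing should secure both strains, provided each carries only one or two alleles of interest. We would ideally need two or three carrier males per strain, aged three to six months and proven fertile. Eleven-month-old C57BL/6J males usually still give usable sperm, but book those two first, within the next few weeks.

Please send the strain names, allele details, zygosity, birth dates, breeding records and any known fertility problems. We also need your genotyping protocols with positive control tissue, a recent room health report, your animal protocol number and the exact closing date. Mention any X-linked alleles or combinations that must stay together. Recovery with wild-type eggs gives heterozygous carriers, so embryo freezing may be better for complex or homozygous lines.

Meanwhile, reconfirm both older males' genotypes and pair each with two young C57BL/6J females now. Collection is normally terminal, so their pups are your insurance. Separate the males about a week before collection, ideally once pregnancies are evident, and have them frozen on different days. If either declines, call us immediately. If one dies, refrigerate the body without freezing it, because sperm can often be rescued within a day or two.

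Aim for about 15 to 20 straws per strain, identified by male and split between two tanks or sites. Ask for a test thaw with IVF, since motility alone doesn't prove fertility. For the scarce strain, I would go through to genotyped live pups, allowing two to three months. Poor sperm can often be rescued by intracytoplasmic injection, or we could collect from carrier sons at about twelve weeks.

Keep both strains alive until those checks pass, and reserve a few cages in another room now in case validation runs beyond March.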